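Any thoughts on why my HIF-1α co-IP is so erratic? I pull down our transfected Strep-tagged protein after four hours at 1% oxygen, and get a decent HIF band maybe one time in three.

The likeliest culprit is reoxygenation during harvest. HIF-1α has a half-life of roughly five minutes once oxygen returns, so small differences in handling can decide whether you get a band. Lyse inside the hypoxia workstation if you have one. Otherwise, take out one dish at a time, put it on ice, rinse once with cold PBS and scrape directly into lysis buffer within a minute. Add protease inhibitors, 10 µM MG132 and 1 mM DMOG to the buffer.

Your inputs are the quickest diagnostic, so blot saved samples from good and bad runs side by side for HIF-1α and Strep. Next time, include a dish lysed straight into hot SDS buffer and another treated with 1 mM DMOG for four hours in air.

If HIF is weak even in the SDS sample but strong with DMOG, suspect inconsistent hypoxia. Medium can take hours to equilibrate, so pre-equilibrate it overnight, keep its depth and cell density constant, and check the chamber for leaks.

If HIF is strong in SDS but weak in your IP input, you're losing it to degradation or leaving it in the nuclear pellet. Blot the pellet, and if it's there, extract with 300 mM NaCl, 0.5% NP-40 and Benzonase with magnesium, then dilute to 150 mM salt for binding.

If input HIF is steady, look at bait recovery. Variable transfection is common, and biotin carried over from medium can compete for Strep-Tactin, especially with RPMI, which a little avidin will fix. When both proteins are consistent, the complex is probably falling apart, so bind for just an hour at 4°C and use three quick washes. Crosslinking the cells with 1 mM DSP before lysis is the fallback, with reducing sample buffer to reverse it.

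Keep an empty-vector pulldown alongside to exclude bead binding. DMOG makes optimization much easier, but confirm the final result at 1% oxygen, since your interaction could depend on HIF's hydroxylation state.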